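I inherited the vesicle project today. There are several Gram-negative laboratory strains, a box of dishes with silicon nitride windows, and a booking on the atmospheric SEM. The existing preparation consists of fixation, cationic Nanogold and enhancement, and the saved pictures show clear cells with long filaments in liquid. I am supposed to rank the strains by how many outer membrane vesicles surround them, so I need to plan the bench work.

Brightness in these pictures depends on how much heavy metal an object holds. A cell collects plenty of surface gold, whereas a tiny vesicle probably collects too little to stand out. My ranking could therefore miss even a heavy shedder. Above all, I need to add a modified NCMIR counterstain, which builds metal onto the lipid itself.

I will block out two days of fume hood time. Everything happens at room temperature except the overnight incubation. After labeling, enhancement and each counterstaining reagent, I will wash in distilled water, starting with three changes of three minutes.

On the first day, I will fix for 30 minutes in 1% paraformaldehyde plus 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, and rinse. Next come 20 minutes in 6 µM cationic 1.4 nm Nanogold and 10 minutes of gold enhancement.

Then I reach the part we have been missing. I will wash with 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4, and use that buffer for a 20-minute treatment with 2% osmium tetroxide and 1.5% potassium ferricyanide. Filtered 1% thiocarbohydrazide follows for 20 minutes, providing anchors for a further 30 minutes of 2% aqueous osmium tetroxide. The dishes spend the night in 2% aqueous uranyl acetate at 4 °C.

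On the second day, I will give them 2 minutes in 0.4% lead citrate, wash, and add about 10 mg/mL glucose to scavenge radicals. I will image at 30 kV, going up to roughly 20,000×.

The evidence is qualitative and from a single species, so I cannot assume complete detection. I want purified vesicles prepared both ways, a stained medium-only dish for precipitates, and negative-stain TEM to confirm budding. My table will list vesicles per cell and per 100 µm², covering only the 2–3 µm or so nearest the film. Total release would need a supernatant assay.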